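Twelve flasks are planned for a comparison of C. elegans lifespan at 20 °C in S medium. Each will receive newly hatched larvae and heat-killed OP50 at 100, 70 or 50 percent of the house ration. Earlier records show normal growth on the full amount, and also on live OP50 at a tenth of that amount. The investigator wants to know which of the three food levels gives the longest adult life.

An adult lifespan is recorded only if a larva first matures, so we begin with that condition. As a simple model, let R be the ration, q the growth-supporting value per unit of food, and T the requirement below which larvae arrest as dauers. After dilution by a factor D, maturation requires qR/D ≥ T. The largest tolerable dilution is therefore M = qR/T.

Normal growth at full ration establishes only that M ≥ 1. The live-food records cannot supply M either, because heating probably lowers q by destroying nutrients. M may be a few tens for live food yet below two for heated food. The 50 percent flasks could thus yield few adults, and those few would be a selected cohort.

The main rule follows: keep D = 1 throughout larval growth. Rear everyone on the house ration, wash the young adults, and then divide them among the three levels. If rearing uses live food, check for carryover. Fix heating temperature, heating time, storage and worm density, since these may change q or T.

If restriction must begin at L1, M has to be measured. Offer the actual batch at 200, 100, 75, 50 and 25 percent, plus the intended 70 percent, with parallel live-food cultures to isolate heating. Calculate adults divided by total worms daily for about a week. Look for thin, dark larvae without pumping, and confirm dauers by a sample's survival in 1 percent SDS.

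Keep rations where that fraction approaches one, and then draw up the calendar. Otherwise, dilute less, raise R, or restrict only adults. Adding peptone can itself shorten life, and live food can metabolize any test compounds. Verify adulthood in every flask before scoring, and remeasure with each batch.

A limit near two is a thinly supported estimate that may not extend to richer rations, plates or other killing methods. M also says nothing about which dilution lengthens adult life.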